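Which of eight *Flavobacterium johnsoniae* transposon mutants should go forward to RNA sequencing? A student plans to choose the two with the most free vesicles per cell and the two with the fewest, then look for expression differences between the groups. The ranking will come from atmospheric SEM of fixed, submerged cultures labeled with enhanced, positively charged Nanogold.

Counterstain after the gold before choosing mutants.

**1. Why does selection depend on this?**
Gold alone shows cells clearly but vesicles indistinctly, so heavy shedders could enter the low group.

**2. What is the counterstain?**
Use full modified NCMIR staining in a hood, rinsing between treatments: buffered 2% osmium tetroxide/1.5% potassium ferricyanide, 20 minutes; filtered 1% thiocarbohydrazide, 20 minutes; 2% aqueous osmium tetroxide, 30 minutes; 2% uranyl acetate, overnight at 4 °C; 0.4% lead citrate, 2 minutes.

**3. When can sequencing proceed?**
Confirm detection by comparing a vesicle-rich strain with and without counterstain, then select from counterstained counts.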